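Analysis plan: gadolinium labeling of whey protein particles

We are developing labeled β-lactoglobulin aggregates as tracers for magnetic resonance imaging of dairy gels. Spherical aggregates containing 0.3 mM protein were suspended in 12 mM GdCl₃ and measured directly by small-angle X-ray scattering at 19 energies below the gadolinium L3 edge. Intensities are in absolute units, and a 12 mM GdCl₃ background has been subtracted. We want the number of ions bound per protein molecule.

The particles were measured amid forty gadolinium ions per protein, so they may contain accumulated salt that the background cannot cancel. A homogeneous sphere would count it as label, potentially exaggerating binding severalfold or more.

We will therefore model lognormal spheres comprising protein·Gdₓ, an independent GdCl₃ phase and water. Each solute's volume fraction φ, density d and formula mass M give its number density, n = φdN_A/M. Total gadolinium is g = xn₁ + n₂. Contrast is Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)ρ_w, where Z counts electrons per formula and ρ_w is 0.334 e/Å³.

After separating the nonresonant, cross and resonant intensities, we will fit them together as Δρ², Δρ·g and g² times one absolute-scale sphere function. Only x will be reported as bound.

The split between phases is not unique, so we will scan chi-squared over x under realistic parameter bounds. This approach rests on limited peptide evidence. We will check it on washed protein pellets using ICP-OES and ultraviolet absorbance, favoring that result if x is ambiguous.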